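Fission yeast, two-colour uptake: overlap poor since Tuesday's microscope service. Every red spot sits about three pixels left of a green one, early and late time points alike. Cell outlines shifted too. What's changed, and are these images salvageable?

Your channels are out of register, and the images are very likely salvageable. A constant offset that includes the cell outlines is instrumental. Most likely a dichroic or filter cube was reseated or replaced. If you use two cameras or an image splitter, suspect that alignment first. A saved software correction may also have been reset.

Image 0.1 to 0.2 micrometre multicolour beads, such as TetraSpeck, with the same objective, filters, zoom and binning. Measure the offset at the centre and corners, and take a z-stack to check for axial shift.

If the offset is uniform, move the red channel right by the measured amount using Translate in Fiji, with interpolation for fractional pixels. If it varies across the field, fit an affine transform to the beads. Apply the same correction to copies of everything taken with that setup since Tuesday, crop the empty edges, and rerun the analysis. Without beads, register on the cell outlines. Avoid aligning on the endosomes, since that builds in the overlap you are testing.

Record the beads before anyone adjusts the microscope, because they are your calibration for the affected data. Then send those images to the engineer and ask for realignment.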